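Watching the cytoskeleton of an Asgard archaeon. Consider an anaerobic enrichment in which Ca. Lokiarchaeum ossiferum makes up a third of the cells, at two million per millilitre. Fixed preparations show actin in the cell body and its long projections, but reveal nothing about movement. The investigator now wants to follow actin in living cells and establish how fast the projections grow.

A probe's merits in eukaryotes do not predict its performance here. Choose original FastAct (SPY650-FastAct), which labels bodies and moving projections. The related FastAct_X and SiR-actin give hardly any signal. Dilute the stock 1:1,000 into the culture, seal it anaerobically in uncoated glass, and incubate for at least three hours before imaging anoxically at 640 nm.

Use these movies to locate actin. Because staining roughly halves growth speed, measure native rates, as length gained per minute, in unstained cells by phase contrast. The size of the slowdown is uncertain, so compare both preparations from your own culture.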